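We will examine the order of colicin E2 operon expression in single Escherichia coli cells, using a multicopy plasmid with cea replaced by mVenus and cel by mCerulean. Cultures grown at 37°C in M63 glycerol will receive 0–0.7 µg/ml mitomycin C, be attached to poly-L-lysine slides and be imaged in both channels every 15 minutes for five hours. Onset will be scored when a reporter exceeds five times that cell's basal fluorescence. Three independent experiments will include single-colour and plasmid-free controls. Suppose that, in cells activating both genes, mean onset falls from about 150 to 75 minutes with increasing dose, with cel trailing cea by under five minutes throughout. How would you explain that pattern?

Let's imagine we reported near-simultaneous expression and were wrong. What could our controls have missed? Single-colour and plasmid-free cells reveal bleed-through and autofluorescence, but not how long each protein takes to become fluorescent. If mVenus matured more slowly, it would hide some of cea's head start.

How much could it hide? Both reporters mature fairly quickly at 37°C with oxygen, and we would expect a difference of roughly ten minutes or less. That could erase or reverse a five-minute lag, but could hardly conceal an hour's delay or produce a 75-minute dose effect. Different basal signals also shift the fivefold thresholds, and with 15-minute frames, most cells must be crossing both in the same or adjacent frames. We therefore shouldn't interpret the small lag itself.

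So we can explain the pattern through the shared SOS promoter. More mitomycin C causes more DNA damage, RecA promotes LexA cleavage sooner, and the operon switches on earlier. Read-through transcription reaches cel soon after cea, so both onsets advance together. In responding cells carrying this multicopy reporter, the genes turn on essentially together at our resolution. We would need to swap the fluorophores and image faster only to claim an order within those few minutes.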